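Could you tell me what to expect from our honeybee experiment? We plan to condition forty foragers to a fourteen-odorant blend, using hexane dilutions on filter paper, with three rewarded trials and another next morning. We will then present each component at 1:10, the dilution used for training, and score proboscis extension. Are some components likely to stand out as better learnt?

A yes/no score with a strong stimulus always makes me ask whether everything will pass, since unequal memories look alike once they all clear the threshold. That is probably why components of a three-monoterpene blend can draw equal responses until they are diluted tenfold below the weakest training concentration.

For such a tie, though, even the poorly learnt components must trigger extension reliably. Your blend has fourteen odorants, and components of blends that size already draw different responses at 1:10.

So expect some to elicit extension more often than others, although I can't predict which, and go ahead at 1:10. Randomise the order, give a briefly rewarded blend trial between tests, and report the proportion responding to each component among bees that keep responding to the blend.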